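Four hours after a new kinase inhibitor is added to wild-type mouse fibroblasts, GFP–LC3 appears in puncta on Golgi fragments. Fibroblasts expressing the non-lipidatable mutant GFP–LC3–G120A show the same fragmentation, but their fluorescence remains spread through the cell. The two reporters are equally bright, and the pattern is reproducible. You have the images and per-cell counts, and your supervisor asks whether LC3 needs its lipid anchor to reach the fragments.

**1. What can you conclude from these counts?**

You can say only that G120A was not recruited in cells containing endogenous lipidated LC3. The mutant can remain diffuse in wild-type cells yet form puncta under the same treatment in ATG5 knockouts, possibly because lipidated LC3 is recruited in preference to it. Equal brightness and further repeats leave that untagged protein in place, so the requirement is unresolved.

**2. Which experiment would answer your supervisor?**

The essential move is to test both reporters where no LC3 can be lipidated. Obtain ATG5-knockout fibroblasts and their parental line, and verify by immunoblot that the knockout has no LC3-II even after chloroquine. Introduce each reporter separately into each line. Expose all four combinations to vehicle, inhibitor or two hours of starvation, giving twelve groups. Starvation should raise puncta only for normal GFP–LC3 in parental cells.

Within each combination, calculate induction as treated puncta per cell minus vehicle puncta per cell. Never borrow the parental baseline, because knockouts accumulate p62, which can gather unlipidated LC3 into aggregates.

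**3. How would you read and verify the outcome?**

If both reporters respond in knockouts, lipidation is dispensable, although the lipidated form may be preferred when available. If only normal GFP–LC3 in parental cells responds, a requirement is supported, provided Golgi fragments still form in knockouts. If the normal reporter alone responds in knockouts, look for residual or ATG5-independent lipidation.

Use a Golgi marker to confirm that puncta sit on fragments rather than in aggregates. Then remove soluble protein with saponin and blot what remains for endogenous LC3, with a membrane protein as the loading control. Inhibitor-dependent retention of LC3-I, without LC3-II in knockouts, supports association without lipidation. Retention in parental cells too argues against a knockout artifact.

Evidence for this masking is limited, and its frequency with drugs is unknown, so your diffuse mutant may yet reflect true dependence.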